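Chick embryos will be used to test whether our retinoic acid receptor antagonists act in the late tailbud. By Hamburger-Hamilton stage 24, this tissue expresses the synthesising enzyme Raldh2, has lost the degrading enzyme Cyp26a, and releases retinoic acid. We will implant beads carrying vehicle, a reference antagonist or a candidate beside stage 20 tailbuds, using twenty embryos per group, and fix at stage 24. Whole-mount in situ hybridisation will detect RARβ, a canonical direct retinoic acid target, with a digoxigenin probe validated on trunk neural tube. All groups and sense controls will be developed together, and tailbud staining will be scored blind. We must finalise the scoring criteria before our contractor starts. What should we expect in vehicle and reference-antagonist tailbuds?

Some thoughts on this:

Raldh2 expression, loss of Cyp26a and retinoic acid release together tell us that the stage 24 tailbud makes the ligand. It is tempting to expect strong RARβ staining with vehicle and weaker staining with the reference antagonist. However, transcription also requires receptors, coactivators and an accessible promoter in the responding cells. A tissue can supply retinoic acid while expressing little of a particular target, and none of our facts establishes RARβ expression in the tailbud itself.

Validation on trunk neural tube shows that the probe detects the transcript where it is plentiful, so a faulty probe is unlikely. But tailbud cells have only recently emerged from high FGF and Wnt signalling, which opposes retinoid responses, and they need not behave like trunk cells. If vehicle staining sits near the sense background, even complete receptor blockade cannot visibly reduce it. An effective candidate would then score exactly like an inactive one.

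Variable bead placement and colour development worry us less. Twenty embryos per group, developed together and scored blind, should reveal a substantial loss of a clear signal, although no sample size rescues an absent baseline. Poor delivery would show up as persistent staining beside reference beads, so that risk is already covered, again provided there is staining to lose. We could therefore interpret most outcomes except uniformly pale tailbuds.

We should be prepared for weak or undetectable RARβ in both vehicle and reference-antagonist tailbuds. We cannot be sure of that outcome, but it is plausible enough that we should not yet define success as loss of staining. Before the contractor starts, we should run a small vehicle and reference pilot on the planned schedule, scoring the tailbud separately from adjoining neural tube and using each embryo's trunk as the positive control. If tailbud staining is clear and falls with the reference, that difference can set the scoring scale. If only the trunk stains, we need another readout before judging any candidate.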